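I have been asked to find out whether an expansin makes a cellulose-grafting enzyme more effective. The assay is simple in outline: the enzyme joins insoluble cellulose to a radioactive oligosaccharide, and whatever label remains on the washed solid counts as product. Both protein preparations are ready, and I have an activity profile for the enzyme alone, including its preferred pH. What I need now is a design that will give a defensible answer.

The decision that matters most is where to make the comparison. If I use only the enzyme's optimum, I could miss the enhancement altogether. With hetero-trans-β-glucanase (HTG), the expansin EXLX1 tends to add little at the optimum of 5.5, most at 4.5 and a moderate amount at 6–6.8. Perhaps the enzyme loosens cellulose unaided at its optimum, but that is untested. Support is confined to one unpurified pair in vitro, so I need my own scan and cannot infer anything about living walls.

I will bracket the optimum with values where activity is measurable, including the physiological pH. For HTG, those would be 4.5, 5.5, 6.0 and 6.8. Each gets at least three reactions with expansin and three without, on both untreated and 6 M NaOH-pretreated filter paper. Storage buffers move pH, so I will measure it in enlarged mock mixtures.

Each 20 mg of paper receives 0.4 µg expansin in 20 µL, or matching buffer. Next comes 10 µL holding enzyme, 1 kBq acceptor, 0.45 M sodium succinate and 0.1% bovine serum albumin. I will incubate at 22°C, taking the enzyme dose and duration from a 24-hour pilot so that incorporation stays linear everywhere.

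Formic acid ends the reaction. To remove adsorbed label, I will use 6 M NaOH for 12 hours at 20°C and another hour at 100°C, with a face shield and alkali-resistant containers. The papers then get an overnight running-water rinse before drying and counting.

After deducting inactivated-enzyme blanks, I will tabulate fold change and absolute gain at every pH, as fold change alone flatters weak baselines.

Wherever I see a response, I will challenge it. It should grow over 0, 0.4 and 0.8 µg expansin, require the enzyme, and persist in excess albumin, making simple adsorption blocking unlikely. If it reflects cellulose accessibility, it should also vanish with soluble mixed-linkage glucan as donor.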